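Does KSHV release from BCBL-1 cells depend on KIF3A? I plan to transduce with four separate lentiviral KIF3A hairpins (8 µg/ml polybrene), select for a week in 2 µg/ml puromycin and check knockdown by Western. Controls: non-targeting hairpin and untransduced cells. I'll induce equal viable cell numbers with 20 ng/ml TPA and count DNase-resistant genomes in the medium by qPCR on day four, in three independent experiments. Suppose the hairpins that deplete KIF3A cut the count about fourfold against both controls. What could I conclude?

The main worry with hairpins is an off-target effect. Different sequences are unlikely to share one, so agreement among two or more that deplete KIF3A is good evidence of specificity, especially if any that fail to deplete it also leave the count unchanged. The non-targeting hairpin shares the polybrene, lentivirus and puromycin exposure, and its agreement with untransduced cells shows that these do not explain the drop.

DNase treatment removes naked viral DNA spilled by dying cells, so the count represents packaged genomes. A fourfold fall is about two qPCR cycles, comfortably beyond ordinary technical scatter, and is convincing if it recurs in all three experiments. The remaining quarter could reflect residual KIF3A or a route that does not need it.

Particles in the medium are the end product of reactivation, DNA replication, assembly and egress. KIF3A is a kinesin-2 subunit, which makes capsid transport an attractive explanation, but a defect at an earlier step would give the same count. To locate the step, I would compare day-four viability, RTA and a late protein such as K8.1, and intracellular viral DNA. Normal values would point to assembly or egress.

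I could conclude that BCBL-1 cells need KIF3A for efficient production of extracellular KSHV particles after TPA induction, with depletion lowering the yield by about 75% at a step still to be identified.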